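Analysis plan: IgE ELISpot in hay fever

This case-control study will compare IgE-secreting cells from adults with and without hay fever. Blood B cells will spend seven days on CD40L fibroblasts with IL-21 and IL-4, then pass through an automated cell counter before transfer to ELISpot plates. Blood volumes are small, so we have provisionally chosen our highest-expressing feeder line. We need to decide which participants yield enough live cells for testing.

Excluding participants as poor growers could blame them for losses caused by the recipe. IL-4 is needed for IgE, but even 1 ng/mL can lower survival and yield, particularly with high CD40L.

We will therefore start with about 4,000 low-expressing feeders per 1,000 B cells in 96-well plates. IL-4 will be titrated from 0.1 ng/mL and given only at seeding, with IL-21 alone replenished. Since evidence across feeder lines is thin, we will first compare day-seven live counts and spots on both lines, with and without IL-4, before fixing exclusion thresholds.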